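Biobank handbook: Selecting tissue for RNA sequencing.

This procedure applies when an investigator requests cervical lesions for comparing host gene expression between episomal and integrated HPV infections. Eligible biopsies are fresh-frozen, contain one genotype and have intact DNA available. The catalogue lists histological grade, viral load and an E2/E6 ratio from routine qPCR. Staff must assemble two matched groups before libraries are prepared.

1. Retest before matching. Breaks outside the catalogue's short E2 amplicon leave its ratio normal, contaminating the episomal group.
2. Quantify five 1–2 kb tiles spanning all of E1–L1, late genes included, because any uncovered stretch is a blind spot.
3. Divide each by a similarly sized E6/E7 reference and use the lowest result, because one depleted tile suffices.
4. Provisionally assign values above 0.9 to presumed episomal and below 0.1 to integrated, keeping mixed samples separate. Check cutoffs against intact controls.
5. Flag high-load negatives, because plentiful episomes hide integrants.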